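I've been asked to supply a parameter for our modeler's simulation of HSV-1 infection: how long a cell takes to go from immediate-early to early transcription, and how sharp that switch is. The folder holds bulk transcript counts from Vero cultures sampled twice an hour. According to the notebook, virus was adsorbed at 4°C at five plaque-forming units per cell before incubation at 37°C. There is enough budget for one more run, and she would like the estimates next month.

I should spend that run on an infection held at 39°C, at a multiplicity near 20, before fitting anything. The present curves combine the switch within each cell with hours of variation in starting time. Her model would mistake that variation for a gradual switch.

Could I just shorten the entry window? Probably not usefully. Even genomes that reach nuclei together begin expression at quite different times. Temperature is my strongest lever, because 39°C tightens onset with little change in its median. Dose comes second. Five units already reach over 99% of cells, but twenty bring the median start closer to the first, without doing much to the interquartile range.

I need to establish that this works here, since most of the support involves a heat-responsive CMV reporter. I'll follow a tagged native viral gene at 37°C and 39°C, taking frames ten minutes apart and tracking a few hundred nuclei per well. For each nucleus, I'll fit a quadratic to the initial rise and find where it meets baseline. Then I'll compare interquartile ranges and first-to-median intervals across replicate wells, trusting the second less because stray early cells affect it.

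For the main run, I won't starve the cells, as it shouldn't add synchrony. They get one hour with virus at 4°C, a rock every quarter hour, and a single cold PBS rinse. In small chambers, I'll add one volume of ice-cold medium to avoid overheating and immediately follow with four volumes at 42°C. Anything larger needs a dummy well checked first. The shift to 39°C is time zero, and the cultures stay there until harvest, because cooling would introduce fresh delays. Each harvest gets a mock with the same heat exposure so that I can recognize host responses to temperature.

I'll give her the estimates with the remaining onset spread, which belongs in the model. They will describe high-dose infection at 39°C, and I can't promise any gain for late genes. I'll ask before starting whether her simulation must represent 37°C. If so, I'll keep that temperature and report the wider uncertainty.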